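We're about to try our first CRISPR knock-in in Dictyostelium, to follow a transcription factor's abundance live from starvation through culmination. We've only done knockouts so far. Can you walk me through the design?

Use your knockout workflow plus a donor that adds codon-optimized Achilles, which is bright, matures quickly and works with GFP settings. Tag the C terminus unless it's functionally important. Reserve mNeonGreen for N-terminal tagging, because with its own C terminus free it can fade by the slug stage, mimicking a fall in abundance. This may not hold in every lab, so check either tag as below.

Choose two guides cutting within about 20 bp of the stop codon, cloning each separately. The donor needs a short linker, the tag and roughly 100 to 500 bp homology arms, and must disrupt the guide site. If AT-richness leaves no guides, try SpRY Cas9 or the N terminus.

Electroporate about 10 µg Cas9 plasmid with 2 to 3 µg donor PCR product, select transiently as usual, and clone on bacteria. Screen about 50 plaques with primers outside the arms, then sequence.

Keep two normally developing clones and compare fluorescence with a western time course, ideally including the untagged or FLAG-tagged factor to reveal loss caused by the fluorophore. Add a red nuclear marker and image untagged controls, because transcription factors can barely exceed autofluorescence.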